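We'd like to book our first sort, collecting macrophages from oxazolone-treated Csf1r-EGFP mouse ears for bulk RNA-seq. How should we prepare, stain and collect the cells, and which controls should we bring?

Sort live CD45+ EGFP+ CD11b+ CD64+ Ly6G-negative cells, since EGFP also labels neutrophils, monocytes and some dendritic cells. F4/80 and morphology cannot replace the Ly6G gate, because Ly6G+ cells in inflamed skin can be F4/80+ and look mononuclear. Run a pilot first to check yield.

- Split and mince ears, then digest in 0.25 mg/mL Liberase TL with 0.1 mg/mL DNase I for 45 to 60 minutes at 37°C. Filter and keep cold.
- Fc-block and stain for 25 minutes, adding Siglec-F and Ly6C to exclude eosinophils and Ly6C-high monocytes. Use Ly6G clone 1A8, since anti-Gr-1 also binds Ly6C. Add DAPI last.
- Using a 100 µm nozzle, collect 5,000 to 20,000 singlets per mouse into RLT Plus, keeping sorted volume small, and freeze on dry ice.
- Bring unstained wild-type ear cells, EGFP-only cells, single stains, and CD64, Ly6G and Ly6C fluorescence-minus-one controls.

Use at least four mice per group, including vehicle controls, balanced across sort days. Collect a little extra into buffer to check purity.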